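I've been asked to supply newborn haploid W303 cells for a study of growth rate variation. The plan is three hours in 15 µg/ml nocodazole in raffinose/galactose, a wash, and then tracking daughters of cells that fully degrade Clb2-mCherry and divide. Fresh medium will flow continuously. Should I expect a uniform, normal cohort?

Drug carryover comes to mind first, but continuous flow should clear it.

I'm less comfortable that passing a gate is my only certificate of quality. A gate held shut by unfinished work may loosen as the work runs down, and let things through nearly finished.

Here unattached kinetochores hold APC/C off, and as they become few, noise probably turns it on. Those cells can still divide, so I could mistake chromosome gains and losses for natural variation in growth.

I should expect a mixed cohort. Neither Clb2 loss nor division proves checkpoint satisfaction after this washout, since some 60% of complete degraders start with Mad2 still localized. They needn't all missegregate, so I'll follow a marked chromosome and convert its error frequency p to 1 − (1 − p)^16, assuming that all sixteen behave alike and independently. I'll also film Mad2-GFP from G1, and keep daughters only where localization at degradation onset is below 1.1 times the G1 maximum.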